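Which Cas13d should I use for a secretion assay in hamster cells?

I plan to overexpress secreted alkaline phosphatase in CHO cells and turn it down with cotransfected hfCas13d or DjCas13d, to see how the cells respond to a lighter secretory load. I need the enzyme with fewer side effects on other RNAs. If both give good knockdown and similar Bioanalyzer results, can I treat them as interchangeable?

No. Similar traces are the usual outcome even when these enzymes differ greatly. In transfected 293FT cells with an overexpressed target, DjCas13d shifts the expression of hundreds of genes and leaves the ribosomal bands whole, while hfCas13d shifts far fewer. It is even possible for hfCas13d to fragment rRNA and appear the worse option, though the evidence for that stops at one guide. Nobody should assume that CHO cells behave identically, so use a bystander reporter for a provisional ranking and test it by sequencing.

First, use the same mass of each enzyme plasmid. Expect less DjCas13d protein, which doesn't stop it from being the more disruptive one. To compare knockdown at similar protein levels, try cutting hfCas13d plasmid 3.5-fold, topping up with filler DNA and checking on a western. The order for collateral damage may or may not hold at that dose.

Second, set up four conditions, giving each enzyme either the phosphatase guide or a non-targeting guide. All four get the phosphatase plasmid and mCherry. You can attach mCherry to the enzyme with 2A or express it separately, but the separate version has been matched to RNA-seq for just one guide.

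Third, confirm knockdown at 48 hours and measure red fluorescence. Express each enzyme's drop as a percentage of its own non-targeting value. This is your key comparison, and it needs numbers, because hfCas13d sometimes causes a drop too. Blotting for loss of the enzyme itself is a poor substitute, as usually both decline or neither does.

Fourth, run RNA-seq on three replicates per condition, at around 25 million reads each. It won't separate direct cutting from downstream effects, including real responses to reduced secretion.

Given sufficient knockdown from both, favor the enzyme with the smaller mCherry drop, and let your CHO sequencing data have the last word.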